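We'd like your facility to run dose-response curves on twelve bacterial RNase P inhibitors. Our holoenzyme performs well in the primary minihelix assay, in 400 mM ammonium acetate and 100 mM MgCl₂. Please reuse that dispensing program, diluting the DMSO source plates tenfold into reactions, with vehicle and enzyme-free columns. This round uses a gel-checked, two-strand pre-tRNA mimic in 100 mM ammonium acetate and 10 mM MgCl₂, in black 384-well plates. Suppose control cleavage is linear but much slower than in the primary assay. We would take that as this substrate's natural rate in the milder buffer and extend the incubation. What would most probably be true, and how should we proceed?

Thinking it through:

A tenfold drop in magnesium and a fourfold drop in salt could slow cleavage, so the proposed reading is plausible. However, the protein subunit allows bacterial RNase P to work efficiently at about 10 mM magnesium, and a properly folded pre-tRNA is normally at least as good a substrate as a minihelix. A much slower rate therefore needs more explanation.

Progressive enzyme death or substrate exhaustion would bend the time course, so linearity argues against both. Adsorption to the plate is possible, although success in the primary assay makes it a weaker candidate. The gel check makes failed annealing unlikely, but only under the conditions of the gel.

The dispensing program adds something that check probably lacked. A tenfold dilution from DMSO leaves 10% solvent, about 1.4 M, enough to lower duplex melting temperatures by several degrees and weaken tertiary contacts. A single hairpin in 100 mM magnesium has stability to spare. Two strands at presumably nanomolar concentrations, with far less ionic support, may have little. If much of the mimic frays, separates or misfolds, cleavage could stay linear while becoming slow. The vehicle columns would conceal the cause because they contain the same DMSO, and longer incubation would merely measure inhibition against a compromised substrate, potentially distorting potencies.

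The most probable explanation, though not a certain one, is that DMSO is suppressing cleavage by destabilizing the mimic in the milder buffer. Before running the curves, compare uninhibited rates at 0, 1, 2, 5 and 10% DMSO in the same plates, with matching enzyme-free wells. If the rate recovers as solvent falls, reformat the dispensing with more concentrated stocks to stay within the tolerated range, probably near 1%. Extend the incubation only if the solvent-free reaction is similarly slow.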